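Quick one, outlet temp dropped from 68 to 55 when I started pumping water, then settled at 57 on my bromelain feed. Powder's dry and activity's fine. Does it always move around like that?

Yes, that's normal. Evaporating water takes heat from the drying air, so the outlet drops as soon as you start pumping. Your bromelain feed contains solids, leaving slightly less water to evaporate at the same pump setting, hence the rise to 57 °C. With dry powder and good activity, keep those settings.

Once it settles, a degree or two of wobble is ordinary. A sustained climb back towards 68 °C usually means a blocked nozzle or interrupted feed, while a steady fall suggests too much feed or reduced airflow, often from a loaded filter.

At the end of the run, the outlet will climb again when the liquid stops, so turn the heater off before stopping the pump and collect the powder promptly.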